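Seeing zinc refine to 80% occupancy, a crystallographer might decide that a protein's metal site is partly empty. It may instead be full of manganese, which has fewer electrons. With the element dictated, occupancy takes up the difference.

Similarly, an air quality model that omits gas combustion can blame extra carbon on garbage burning while fitting almost as well, probably because their chemical markers overlap. Both fits hide a wrong premise inside a plausible number.

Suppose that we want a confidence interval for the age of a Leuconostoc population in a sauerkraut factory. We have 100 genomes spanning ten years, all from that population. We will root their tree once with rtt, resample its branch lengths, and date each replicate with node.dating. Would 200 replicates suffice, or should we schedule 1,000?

Every replicate inherits one untested premise, so all will compensate for the same error. The root stands where the metal or source list stood, and branch durations stand where occupancy or garbage carbon did. The interval could settle around an age that is too old or too young, while omitting uncertainty about the root.

Neither number of replicates addresses this. Root-to-tip rooting ignores shared ancestry and can misplace the root even when the clock is correct. Whereas naming a metal takes new measurements, the root can be estimated from the existing data. Spend the computing time on BactDating with updateRoot=TRUE and branch lengths in substitutions. Run it to convergence, apply a posterior predictive check, and report the root age's credible interval.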